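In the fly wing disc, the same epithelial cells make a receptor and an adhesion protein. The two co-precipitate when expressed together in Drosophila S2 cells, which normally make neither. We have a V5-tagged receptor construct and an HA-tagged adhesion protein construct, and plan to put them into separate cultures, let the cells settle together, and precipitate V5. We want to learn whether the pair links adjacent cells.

Recovered HA depends on binding-competent receptor meeting a neighbour's adhesion protein. If competence requires adhesion protein in the receptor's own membrane, receptor-only cells recover nothing, however often you repeat the experiment. So add a mix whose receptor cells also express the adhesion protein. That copy could co-precipitate without crossing a junction, so tag it with Myc and reserve HA for the neighbours. Precipitate V5 and compare HA divided by recovered receptor between mixes, using separately prepared, pooled lysates as background. How often receptors need such help is unknown, so run both mixes.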